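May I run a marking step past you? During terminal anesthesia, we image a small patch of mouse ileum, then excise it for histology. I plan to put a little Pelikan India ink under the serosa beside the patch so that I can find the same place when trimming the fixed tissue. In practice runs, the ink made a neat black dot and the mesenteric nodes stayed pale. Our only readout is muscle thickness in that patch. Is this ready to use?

Yes, go ahead with the India ink. A neat dot with pale nodes would be a concern if you were trying to identify the draining node. In the mouse intestinal subserosa, India ink and graphite can remain at a correctly injected site without visibly entering lymphatics, which falsely suggests that there is no drainage. That kind of mapping calls for Chinese calligraphy ink, which reaches the node within seconds.

Your measurement, however, is made in the gut wall, and the ink only has to show you where to cut. Nothing depends on its reaching a node. A deposit that stays where you put it is exactly what you need.

Insert a fine needle parallel to the surface with its bevel upward, and raise a small pocket to confirm that you are outside the lumen. Keep that pocket clear of the area you will measure, since it could distort the layers. Note which side of the patch you marked, photograph it, and then excise and fix the tissue as usual. Use the dot to guide trimming.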